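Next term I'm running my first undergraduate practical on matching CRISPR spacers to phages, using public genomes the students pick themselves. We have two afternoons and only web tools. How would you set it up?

I'd spend the first afternoon finding spacers and the second finding their targets, with students in pairs. Have each pair analyze one genome you have tested and one of their own, because many genomes lack arrays and most spacers match nothing. Streptococcus thermophilus and CRISPR-positive Pseudomonas aeruginosa strains are good choices for the tested set.

On day one, students check their pick in CRISPRCasdb or run CRISPRCasFinder, keep arrays at evidence level 3 or 4, and save the subtype, repeat and spacers. Have them line up the spacers, especially from short arrays. If nearly all share several bases at one end, return that block to the repeat, since a misplaced boundary can hide real matches and the PAM. Before leaving, they submit 20 to 30 spacers as one FASTA file to NCBI BLAST, choosing blastn with word size 7 and restricting the search to viruses. Have them download results promptly, as these expire after about 36 hours.

On day two, they keep matches with at most three mismatches across the whole spacer and identify the targeted genes. They can then pool ten-base flanks from the same CRISPR system, consistently oriented, and look for a PAM in WebLogo. CRISPRTarget is handier if PAMs are your priority, since it displays the flanks.

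Rehearse everything the week before and save the outputs in case a server stalls. Grade the reasoning rather than the hit count, and ask everyone to explain why so many spacers went unmatched.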